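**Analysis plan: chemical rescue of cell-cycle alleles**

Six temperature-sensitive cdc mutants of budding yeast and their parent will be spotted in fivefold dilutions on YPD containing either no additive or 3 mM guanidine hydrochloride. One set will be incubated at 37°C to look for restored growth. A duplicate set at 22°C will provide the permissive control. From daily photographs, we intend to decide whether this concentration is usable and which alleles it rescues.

We will judge the dose separately at each temperature. Rejecting it because the permissive plate grows poorly could discard real rescue, since 3 mM can block even wild-type colonies around 22°C while remaining almost harmless at 30°C and usable at 37°C.

Rescue will mean better mutant growth with drug than without at 37°C, with the parent showing that the dose is tolerated there. An additional parent plate from the same batch will be held at 30°C to check the medium.

The permissive control will move to the warmest temperature all six mutants tolerate. Because the sparse, qualitative evidence gives no temperature boundary, we will test 0, 0.5, 1, 2 and 3 mM there using our fivefold dilutions. Streaks would underestimate inhibition. We will photograph at matched times and retain plates for late colonies.

Sensitivity will be scored only at doses where the parent forms isolated colonies reliably, by comparing each mutant's drug-to-no-drug growth ratio with the parent's. Neither cold inhibition nor rescue will be assigned to Hsp104 unless its deletion has the same effect without guanidine.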